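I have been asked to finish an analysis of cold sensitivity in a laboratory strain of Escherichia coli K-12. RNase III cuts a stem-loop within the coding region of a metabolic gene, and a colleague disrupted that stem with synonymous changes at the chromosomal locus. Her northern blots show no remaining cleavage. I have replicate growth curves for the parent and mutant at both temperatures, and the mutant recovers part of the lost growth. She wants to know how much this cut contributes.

Could the recoding have swapped one decay signal for another? That happens when new bases form a splice acceptor, which pairs with an upstream donor and lets the spliceosome divert the message into decay. Rescue then understates cleavage, and I would need an in-frame deletion and a donor mutant to see it. But this is E. coli, which has no spliceosome, so those controls have nothing to detect here. I will fit the growth rates and report the fraction of the cold-induced defect that the synonymous allele recovers, with its uncertainty.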